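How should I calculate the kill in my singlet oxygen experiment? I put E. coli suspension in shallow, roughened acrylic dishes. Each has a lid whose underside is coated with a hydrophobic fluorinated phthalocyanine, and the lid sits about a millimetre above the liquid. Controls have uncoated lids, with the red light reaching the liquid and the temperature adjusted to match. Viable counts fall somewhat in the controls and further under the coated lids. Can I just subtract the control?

Yes, subtract it on the log scale.

That subtraction goes wrong when a coating replaces the surface that the bacteria touch. A fluorinated layer can nearly eliminate adhesion to rough plastic, so an uncoated control shows a loss that the coated vessel lacks, and the kill comes out too low.

Your coating, however, sits across an air gap. The cells touch the same roughened acrylic in both groups, so whatever sticks to the control dish should stick to the test dish as well. Since you also matched light and temperature, the control covers those effects too.

For every dish, work out L = log10(count before / count after). Your estimate is the mean L under coated lids minus the mean L under uncoated lids, treating background loss and killing as independent. Use at least three dishes per group, with equal volumes and exposure times, and give a confidence interval for the difference.

The gap does not make killing implausible, because singlet oxygen travels much farther through air than through water.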